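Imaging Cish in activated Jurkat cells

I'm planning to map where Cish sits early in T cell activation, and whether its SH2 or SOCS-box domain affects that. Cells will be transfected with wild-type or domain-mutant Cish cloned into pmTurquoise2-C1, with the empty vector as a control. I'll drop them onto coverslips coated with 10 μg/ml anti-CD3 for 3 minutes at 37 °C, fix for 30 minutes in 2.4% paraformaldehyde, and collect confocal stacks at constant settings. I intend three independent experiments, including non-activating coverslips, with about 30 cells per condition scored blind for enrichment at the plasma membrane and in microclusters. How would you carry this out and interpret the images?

A fluorescent tag could disable Cish, but to mislead you it would have to disrupt folding or block a binding surface. The C1 vector places mTurquoise2 at the N terminus, separated from the central SH2 domain by a largely flexible region and leaving the C-terminal SOCS box free. Serious interference is therefore unlikely, and activation-dependent recruitment lost in the SH2 mutant would itself show that binding survives.

Expression level matters more, because excess cytosolic protein can hide limited recruitment, and SOCS-box mutations may alter abundance. Spreading also changes apparent brightness near the glass. Comparing similarly dim cells against your empty vector should handle both.

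I would go ahead as planned. Image about a day after transfection, confirm full-length fusions by blot, and use prewarmed coverslips and small volumes so cells land promptly. Add fixative at three minutes and score attached cells, avoiding saturated pixels. Measure membrane-to-cytoplasm ratios and clusters at the contact plane, ideally with phospho-ZAP70 staining to identify signalling microclusters. Enrichment exceeding both empty vector and non-activating coverslips indicates recruitment, and its loss in a mutant at matched expression implicates that domain. Diffuse signal in responding cells means no detectable enrichment at three minutes.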